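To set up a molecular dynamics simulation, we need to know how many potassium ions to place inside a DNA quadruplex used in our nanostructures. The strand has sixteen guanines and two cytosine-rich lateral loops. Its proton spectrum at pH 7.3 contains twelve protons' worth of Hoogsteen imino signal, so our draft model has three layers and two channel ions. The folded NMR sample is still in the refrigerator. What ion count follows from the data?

First recount the iminos while titrating that folded sample, especially below pH 6. Use 25 °C and pH values near 4.5, 5.0, 5.8, 6.5, 7.2, 8.3 and 9.4, with no reannealing.

The reason lies in how the ion count is derived. Potassium sits between layers, so n quartets provide n − 1 internal sites. Each quartet contributes four iminos, giving sites = A/(4a) − 1, where A is one conformer's Hoogsteen imino area and a is its mean resolved one-proton area. But a capping C•C pair exchanging between protonated and neutral forms can subtract 4a near neutrality, even in a cold sample. Your model would then lack both a layer and an ion.

Evaluate the formula where intensity is fullest, and verify the layers through cyclic H1–H8 NOEs. Sixteen protons imply three sites, while a maximum of twelve supports two. This signal loss has an inferred mechanism and may not affect your fold. Use an acidic count in a neutral simulation only if the fingerprint and aromatic conformer ratios survive the titration.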